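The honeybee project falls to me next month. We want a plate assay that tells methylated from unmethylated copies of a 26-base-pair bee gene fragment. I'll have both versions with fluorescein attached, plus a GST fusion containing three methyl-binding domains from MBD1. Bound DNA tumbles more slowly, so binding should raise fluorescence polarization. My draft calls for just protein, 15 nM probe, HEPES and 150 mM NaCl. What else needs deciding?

The NaCl needs deciding. In competitor-free polarization assays on other short duplexes, this fusion barely favors methylated DNA at 150 mM, yet distinguishes it well at 300–400 mM. Labs don't all get the same result, and our bee sequence is an open question. If it behaves likewise, my draft would make me abandon a useful protein.

I'll therefore titrate the fusion from low nanomolar to several micromolar against both probes at 150, 300 and 400 mM NaCl, all on one plate. Whichever buffer separates the curves best while keeping a strong signal becomes our assay buffer.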